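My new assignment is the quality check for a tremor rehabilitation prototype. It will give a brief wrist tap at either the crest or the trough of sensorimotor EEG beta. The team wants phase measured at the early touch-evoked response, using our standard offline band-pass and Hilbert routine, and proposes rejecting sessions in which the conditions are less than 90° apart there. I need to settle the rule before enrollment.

A quick pass with that rule could throw away well-targeted sessions. When loud sounds are locked to opposite alpha phases, zero-phase estimates are right at onset yet nearly coincide some 60 ms on, while causal estimates remain almost opposed. I can't assume that taps and beta will do likewise, so I need to look.

I'll score every trial at tap onset and at the evoked response, once with our zero-phase routine and once causally. For the causal version, I'll Fourier transform raw EEG ending at the chosen instant, remove negative frequencies and double positive ones. Then I'll multiply by a causal band-pass's complex response, invert, and take the last angle. The alpha recipe uses 0.75 to 1.25 times the individual's frequency, which I'll borrow as a starting point for beta.

If the separations match across methods at both times, the choice hardly matters. If they split only after the tap, I'll list both by method without calling either the actual beta phase. Sessions will pass or fail on onset accuracy.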